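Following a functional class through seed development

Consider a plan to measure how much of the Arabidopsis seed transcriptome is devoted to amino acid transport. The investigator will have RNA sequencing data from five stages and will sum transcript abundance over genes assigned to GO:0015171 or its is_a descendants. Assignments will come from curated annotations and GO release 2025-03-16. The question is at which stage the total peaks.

A class total includes every member's transcripts, whether or not the member belongs. In this release, the class acquires AtGLR3.3 through an incorrect link from GO:0004970, the glutamate-gated ion channels. Such proteins respond to an amino acid but conduct inorganic ions. Selecting curated evidence leaves the link untouched.

The remedy comes before any summing. Write out GO:0015171 and its descendants, and strike out GO:0004970 with all of its own. For each remaining term that supplies genes, ask whether its definition requires an amino acid to cross the membrane, and exclude branches that fail. Select genes by their direct annotations, since a previously propagated table may have absorbed the error. Retain any gene with independent, valid support.

Next, group the members by family and domain and investigate the unexpected ones. Rarity alone does not disqualify them.

The known error involves one protein and costs classifiers little accuracy. Its effect on an expression total will depend on that gene's abundance at each stage. Correct the membership regardless, then sum the transcripts and locate the peak.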